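When a measurement adds a responsive component to an unresponsive one, the response looks smaller than it is. Bacteria in a well, for example, form both a surface ring and a bottom film. Oxygen-free respiration can thicken mainly the film, yet if stain from both is dissolved together, a large ring can hide the effect.

**Exercise**

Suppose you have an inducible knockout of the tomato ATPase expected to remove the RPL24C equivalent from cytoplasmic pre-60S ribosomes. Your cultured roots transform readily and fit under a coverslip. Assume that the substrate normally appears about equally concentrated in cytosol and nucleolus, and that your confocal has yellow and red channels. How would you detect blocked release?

**Solution**

Tagging the substrate would merge trapped protein (the film) with free protein (the ring), so a block might pass for normal release. In Arabidopsis, cytosolic RPL24C-YFP even decreases during a block, an unexplained reversal of the yeast and human pattern. For tomato this is only a suspicion, which comparing images with isolated particles would settle.

Choose a factor that starts nearly absent from the cytosol and should need this step for its own release. YFP-NOG1-1 serves in Arabidopsis, so tag its tomato counterpart at the N terminus. Check that it is nucleolar in uninduced roots. Starting around three days after induction, look for a background-subtracted cytosolic gain over identically imaged controls. Finally, test gradient-purified cytosolic 60S particles by mass spectrometry, where a block should enrich both reporter and substrate.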